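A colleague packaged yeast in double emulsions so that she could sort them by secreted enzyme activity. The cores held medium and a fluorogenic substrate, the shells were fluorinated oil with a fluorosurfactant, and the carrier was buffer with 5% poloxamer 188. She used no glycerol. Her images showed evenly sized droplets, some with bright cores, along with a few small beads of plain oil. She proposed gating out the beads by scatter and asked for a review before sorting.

Her plan is sound. Loose oil and 5% poloxamer would deserve a closer look in a glycerol-free preparation of lipid vesicles from octanol. There, the solvent has to peel away to leave a bilayer, and that much surfactant can rupture it in the process. Labs report very different survival, for no established reason, so one checks a little of the product for retained dye and tries 0.1% w/v if it has burst.

Her shells, however, are fluorinated oil, and they stay around the cores throughout sorting. There is no octanol to withdraw and no bilayer to expose. A few oil-only beads are an ordinary by-product of making double emulsions, and a drastic cut in surfactant could make her droplets less stable.

She should keep the carrier as it is, select the double emulsions by scatter, and set the fluorescence threshold with a negative control. As with any sort, she should look at a small collected fraction under the microscope to confirm the gate, then run the rest.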